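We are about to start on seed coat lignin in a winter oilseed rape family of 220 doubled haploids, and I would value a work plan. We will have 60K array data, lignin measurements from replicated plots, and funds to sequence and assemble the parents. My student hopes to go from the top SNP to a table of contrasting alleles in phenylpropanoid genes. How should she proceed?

Array calls come from probes binding DNA that contains two very similar subgenomes. Sometimes a duplicate of an A segment takes the place of its C partner, and markers across the lost stretch fail. Even so, a SNP assigned there can split 1:1 and locate the QTL accurately. Its probe probably reads the A copy as the second allele, although it might read linked sequence beyond the deletion. After filtering, your student would see only that SNP and could tabulate alleles for genes one parent lacks.

The known case is a single A05-for-C05 replacement. This plan is usable under either explanation, though I can't claim it is superior to every alternative.

Have her begin with the calls before any filtering, as everything else depends on that. She should look for neighbouring failures shared by one parent and about half the family, classify lines by presence of the entire block regardless of isolated good calls, and compare lignin between classes.

She should then Sanger sequence both parents at a site in the block, clear of the successful probes, using primers that amplify both subgenomes. Unless the intact parent shows double peaks at several positions distinguishing A from C, she must redesign them. Finding just one subgenome in the other parent supports loss and no more. Finding double peaks does not exclude it, because the A duplicate can include C-type bases.

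Depth comes next. She should align about tenfold long-read coverage from the affected parent to the intact parent's assembly, discard secondary alignments, and divide regional depth by the chromosome average. Values near zero on C and two on A indicate replacement, whereas one is normal.

Last, she should trace the switches within reads using subgenome-specific 15-mers, and amplify and sequence both borders. A border assay may not separate heterozygotes from homozygotes, so test it on the F1.

With normal calls and depths, she can make her allele table. With a replacement, she should score segment presence and tabulate the genes lost and gained.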